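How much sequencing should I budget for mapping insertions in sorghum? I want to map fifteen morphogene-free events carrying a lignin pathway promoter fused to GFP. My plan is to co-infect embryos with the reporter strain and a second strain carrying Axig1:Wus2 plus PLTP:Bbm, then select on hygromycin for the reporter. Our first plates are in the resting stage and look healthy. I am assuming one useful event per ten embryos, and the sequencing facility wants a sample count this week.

Hold off on the order, because you may have no samples. One event per ten embryos is a planning figure for strongly expressed Wus2. With two strains, WUS has to reach adjacent cells that took up only your reporter. Axig1 is adequate within a regenerating cell but appears too weak for that job, and PLTP on Bbm is unlikely to compensate. Start a batch with PLTP driving both genes. The promoter explanation is likely but unproven, so keep your current plates for comparison. Then budget from the independent, morphogene-free events you actually recover.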